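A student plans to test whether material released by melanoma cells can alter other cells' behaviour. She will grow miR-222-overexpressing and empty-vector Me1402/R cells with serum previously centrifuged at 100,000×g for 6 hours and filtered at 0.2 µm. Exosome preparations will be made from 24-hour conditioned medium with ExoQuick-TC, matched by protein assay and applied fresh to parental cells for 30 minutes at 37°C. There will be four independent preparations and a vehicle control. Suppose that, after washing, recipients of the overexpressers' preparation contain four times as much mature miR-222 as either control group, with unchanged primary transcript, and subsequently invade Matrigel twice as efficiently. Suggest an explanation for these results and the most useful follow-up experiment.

A rise in mature miR-222 with unchanged primary transcript points to delivery of ready-made miRNA, and a 30-minute exposure leaves little time for new synthesis. miR-222 represses targets such as p27 and PTEN, so it could plausibly promote invasion, although overexpression may also have changed other cargo.

ExoQuick can aggregate vesicles and collect other particles, so its product may differ in size from an ultracentrifuged preparation. That would matter for a claim about one vesicle class, but her question concerns released material. Both preparations also share the same depleted serum, precipitation and protein dose, so the reagent does not explain their different effects.

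The likely explanation is that the overexpressers release miR-222, probably in vesicles, which enters recipients and makes them more invasive. The most useful follow-up is to repeat the transfer in recipients given an anti-miR-222 inhibitor or a scrambled control, measuring invasion and a target such as p27. If miR-222 is responsible, the inhibitor should restore the target and bring invasion back towards the empty-vector level.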